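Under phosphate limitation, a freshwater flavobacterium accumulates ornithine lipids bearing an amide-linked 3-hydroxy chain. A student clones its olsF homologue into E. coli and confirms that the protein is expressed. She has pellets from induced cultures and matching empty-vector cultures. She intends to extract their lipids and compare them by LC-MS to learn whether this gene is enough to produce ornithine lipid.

1. The candidate is an OlsF homologue, so what supplies its acyl chains?

They come from acyl-ACP, which the host provides through ordinary fatty acid synthesis.

2. When would analysing pellets be a poor first screen?

It would be risky for a GH3-like adenylating enzyme, which can be active yet yield nothing in cells. Such candidates need testing in lysate with ATP, Mg²⁺, ornithine and detergent-dispersed free acids, including a non-hydroxylated one.

3. Should she change her plan?

No, because OlsF needs no free acid. She should extract the pellets and look for ornithine lipid unique to the expression strain.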